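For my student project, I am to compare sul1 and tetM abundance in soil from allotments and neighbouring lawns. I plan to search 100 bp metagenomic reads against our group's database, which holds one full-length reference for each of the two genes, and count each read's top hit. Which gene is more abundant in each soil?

I should count the top hits as planned. I would hesitate if the database held nearly identical entries, such as an allele and shortened copies under other names. Short reads tie among those, and keeping one hit can scatter a gene's abundance over several labels. But I have just one complete reference per gene, and sul1 and tetM are unrelated, so there are no rival names to divide either count. I will apply our usual identity and alignment length filters, normalise for gene length and sequencing depth, and compare the two genes.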